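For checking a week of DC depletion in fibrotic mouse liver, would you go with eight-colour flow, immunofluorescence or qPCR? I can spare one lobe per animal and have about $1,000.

I'd go with eight-colour flow. Fibrotic liver is full of CD11c+ monocyte-derived macrophages, and flow is the best of the three for separating them from DCs and counting what remains.

Use a viability dye, CD45, CD11c, MHCII, CD64, XCR1, CD11b and a dump channel containing CD3, CD19, NK1.1 and Ly6G. Gate live CD45+ singlets that are dump negative and CD64 negative, then take CD11c+ MHCII-high cells and split them into XCR1+ cDC1s and CD11b+ cDC2s. Judge depletion on these subsets, since repeated CD11c-directed depletion can raise CD64+ inflammatory DCs enough to hide the loss in total CD11c+ MHCII+ counts. That applies to inflamed lung and is uncertain in liver, so count the CD64+ fraction separately to check. Keep key markers out of the FITC channel, where liver autofluorescence and any GFP reporter will interfere.

Take the same lobe from each mouse, perfused with PBS if your other assays allow. Weigh it, mince it and digest for 30 to 40 minutes at 37°C in about 1 mg/mL collagenase IV with 0.1 mg/mL DNase I. Filter, spin out hepatocytes at 50 g for three minutes, then pellet the supernatant at 400 g. Lyse red cells, block Fc receptors and stain. Add counting beads and report cells per gram, because infiltrating monocytes and neutrophils distort percentages. A 33% Percoll spin helps with heavy debris, at some cost in yield.

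Compare four or five depleted mice with equally fibrotic, undepleted controls, harvesting when the next dose would be due to catch any rebound. A piece of spleen helps distinguish failed dosing from a problem specific to the liver.

Small antibody vials typically cost $80 to $150 each, so buying everything could exceed your budget. Borrow the common antibodies and reserve about $300 for enzymes and beads. Practise on one spare fibrotic liver, since digestion is the likeliest step to disappoint.

Immunofluorescence is better if you need to know whether DCs persist in the septa, or if digestion yields are poor, so freeze a sliver in OCT first. I'd use qPCR only as supporting evidence from tissue that's already frozen, because bulk transcripts track such rare cells poorly.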